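An outer ring of an excited hydrocarbon can come out aromatic in one calculation and antiaromatic in another. Those labels describe opposite magnetic responses, and you can get the wrong one while the calculation's spin diagnostic looks excellent. Why the methods disagree isn't established, but staying within one will never show you the disagreement.

Now take rabbits given a vaccine against a parasite. You can measure the potency of their antibodies carefully, and get much the same answer from stored serum later. Give new rabbits that very vaccine, though, and potency may shift two- or threefold. Nobody knows why.

I am claiming no common mechanism. In both cases, the reassuring check leaves a major source of uncertainty untouched. Keep that in mind as we turn to flies.

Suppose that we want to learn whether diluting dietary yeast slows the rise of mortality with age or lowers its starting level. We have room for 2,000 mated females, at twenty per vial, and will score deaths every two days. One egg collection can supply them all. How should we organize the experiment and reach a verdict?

That egg collection would be our single batch of rabbits, and agreement among vials our excellent diagnostic. We could fit a Gompertz curve, get tiny intervals, and credit the diet with something peculiar to those flies. Unlike the chemist, we would need new animals as well as another calculation.

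In mice, the split between Gompertz slope and baseline can change sharply across cohorts despite high significance and a steady hazard ratio. For flies, treat that as a suspicion to test. Raise independent cohorts from different parents on separate food batches, each with its own controls. Make survival curves and Cox hazard ratios primary. Fit each cohort separately, and classify the diet only if the parameter changes recur in direction and size.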